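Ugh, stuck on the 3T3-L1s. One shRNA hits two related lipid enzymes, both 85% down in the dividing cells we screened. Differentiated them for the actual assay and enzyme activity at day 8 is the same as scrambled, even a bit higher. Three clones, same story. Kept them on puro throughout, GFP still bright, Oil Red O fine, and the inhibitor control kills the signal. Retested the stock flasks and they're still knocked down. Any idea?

My bet is that the knockdown doesn't hold in the adipocytes. Many lipid enzymes are induced tenfold or more during differentiation, which can outrun a hairpin that looked great in dividing cells. Your stock flasks only test the undifferentiated state, and GFP and puro don't report how well the hairpin is working.

Run qPCR for each target separately and any related enzymes at days 0, 4 and 8, alongside scrambled from the same day, with a day 8 western if you can. Use a reference such as Tbp or 36B4, since actin and GAPDH shift. That separates three possibilities:

1. If either target mRNA rebounds, induction has probably beaten the hairpin, and one escaping enzyme could supply the activity. Electroporate or reverse transfect siRNAs against each gene around day 4 to 6 and assay 72 to 96 hours later.
2. If mRNA and protein stay low, another isoenzyme probably supplies the activity in adipocytes. Your inhibitor may block that one too, so knock down whichever relative rises, or use a selective inhibitor.
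3. If mRNA is low but protein persists, the remaining transcript is making enough stable enzyme, and you need a knockout.

Judge any new siRNA or hairpin by knockdown of both genes in differentiated cells on the day you assay. The fallback for the first case is also a double CRISPR knockout, ideally as early passage pools, because 3T3-L1 clones vary in differentiation. That variation could explain your slightly higher activity. Also run a lysate dilution series, since a saturated assay would hide a real drop.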